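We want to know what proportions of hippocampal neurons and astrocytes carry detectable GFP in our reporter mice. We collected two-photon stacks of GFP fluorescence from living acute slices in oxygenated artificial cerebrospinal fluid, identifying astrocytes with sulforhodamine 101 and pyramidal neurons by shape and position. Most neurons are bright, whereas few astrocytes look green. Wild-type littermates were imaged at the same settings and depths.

Start with what produces the signal. A cell's measured intensity is approximately I = B + kG, where B is background, G is its concentration of fluorescent GFP, and k describes optical efficiency at that depth.

Antibody staining of aldehyde-fixed brain adds another factor, the fraction of epitopes that remain accessible. When that fraction is low, expressing astrocytes can disappear while neurons remain bright, which is why such sections warrant a comparison with and without heat retrieval.

These slices are alive, and the light comes directly from GFP. There are no fixative crosslinks and no antibody binding, so that factor never enters the equation. Ordinary thresholding and counting are appropriate.

Wild-type cells have G = 0, so their intensities give the distribution of B. Set a threshold near its upper end for each cell type at matched depths. Outline cell bodies without reference to GFP, avoiding overlapping neuronal processes. Then calculate, for each mouse, the number above threshold divided by the number identified. If the counts match your impression, report that detectable GFP is predominantly neuronal.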